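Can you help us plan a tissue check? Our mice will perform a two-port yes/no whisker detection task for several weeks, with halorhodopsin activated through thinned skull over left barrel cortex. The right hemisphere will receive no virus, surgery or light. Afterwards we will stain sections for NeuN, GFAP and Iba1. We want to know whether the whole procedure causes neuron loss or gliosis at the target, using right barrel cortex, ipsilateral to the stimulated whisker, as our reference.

Your reference is suitable. The concern about ipsilateral controls arises when that cortex is itself silenced and the outcome is the animal's choice. Silencing it increases "yes" reports, while contralateral silencing decreases them, making the gap misleadingly large. That result varies across labs, so behavioural studies should check it against laser-off trials. Your right cortex remains untreated, and you are measuring stained tissue. A preference for one answer cannot distort that comparison.

Use a standard paired design.

1. Fix all brains at the same interval after the last session, and mark one side so that orientation survives sectioning.

2. Cut coronal sections containing both barrel fields, sampling systematically through the treated region.

3. Locate the target from the opsin's label and your surgical coordinates. Outline an equivalent region on the right, matching layers and position along the brain.

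4. Stain both hemispheres together. Choose fluorophores that can be separated from the opsin's tag, and include sections without primary antibody to assess background.

5. Image both sides with identical settings, avoiding saturation. Crop and code the images, and hide the opsin channel from the scorer.

6. Measure NeuN-positive cell density and the area fractions stained for GFAP and Iba1, applying the same rules throughout.

7. Average sections within each hemisphere and subtract right from left for every mouse. Report the mean paired difference and its confidence interval, counting each mouse as one replicate.

Lower neuronal density or greater glial staining on the left would indicate a local effect of the combined injection, expression, skull preparation and illumination. The comparison will not tell you which component was responsible, but your question concerns the procedure as a whole. Go ahead with the untreated right barrel cortex as your reference.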